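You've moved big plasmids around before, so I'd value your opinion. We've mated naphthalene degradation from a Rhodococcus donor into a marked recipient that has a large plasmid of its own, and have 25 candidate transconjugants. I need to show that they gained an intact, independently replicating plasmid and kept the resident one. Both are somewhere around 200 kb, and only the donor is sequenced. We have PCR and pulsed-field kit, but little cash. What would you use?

I'd screen by PCR, then run pulsed-field gels on the best three or four.

Confirm the recipient background, and test for a naphthalene dioxygenase gene and three or four sites spaced around the donor plasmid.

Run those candidates beside both parents, with and without S1, since Rhodococcus plasmids are often linear and enter the gel untreated. Try 6 V/cm with 5 to 25 second pulses for 20 hours. Two bands matching the parental plasmids support independent replication, whereas one near 400 kb suggests a cointegrate. One band in both lanes could still mean two plasmids, because a circle can stay in the untreated well, then land on the linear band after S1.

If you see only one band, use the donor sequence to choose a rare cutter, then digest the excised bands from both parents and each candidate, taking them from the S1 lanes to include any circle. You want both parental patterns added together, which shows retention and no major rearrangement. If that's ambiguous, blot both lanes, wells included, with a probe unique to each plasmid, or Nanopore sequence one transconjugant.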